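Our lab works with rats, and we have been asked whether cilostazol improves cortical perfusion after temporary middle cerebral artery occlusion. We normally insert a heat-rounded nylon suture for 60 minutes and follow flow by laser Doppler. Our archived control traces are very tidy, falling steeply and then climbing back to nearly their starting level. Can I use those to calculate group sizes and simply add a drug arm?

Adding a drug arm to the standard suture model is the usual choice, but your controls leave almost no lost flow to rescue. Plain nylon mainly plugs the artery, and the obstruction leaves with it. Cilostazol could inhibit platelets well and still appear useless.

Try adding a thrombotic stimulus. After rounding and disinfecting the suture, dip it repeatedly in 1 mg/ml fibrillar collagen of the kind used for aggregometry, then air-dry it. The mouse target is about 5 µg per filament, calculated as a batch's dry weight gain divided by the number of filaments. Recheck the diameter, insert it dry and avoid heparin. Recovery may then stop at roughly a third of baseline.

The evidence is preliminary and comes from mice, so that load is only a starting point for your larger sutures. Compare diameter-matched coated and plain sutures in vehicle-treated rats, recording for an hour after withdrawal. Look for a sustained deficit, and reduce the collagen if mortality is excessive. Calculate group sizes from the new coated traces.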